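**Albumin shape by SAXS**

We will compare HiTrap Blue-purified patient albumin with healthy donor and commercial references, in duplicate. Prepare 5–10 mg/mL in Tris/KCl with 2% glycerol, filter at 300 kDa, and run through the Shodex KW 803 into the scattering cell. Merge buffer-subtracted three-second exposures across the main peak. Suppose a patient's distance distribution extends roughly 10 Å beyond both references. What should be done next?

The size-exclusion column sorts albumin immediately before it reaches the beam. Large aggregates elute first, then the roughly 133 kDa dimer, then the 66 kDa monomer, so each exposure samples freshly separated material.

Albumin does self-associate, and dimers would pass the 300 kDa filter and lengthen the distance distribution if they entered the merged frames. That would take substantial overlap between peaks or rapid reassociation after separation. The KW 803 resolves this size range, and the covalent dimers common in albumin preparations run ahead of the monomer. Reversible association is weak in salt at these concentrations, particularly after dilution on the column. The healthy donor sample also provides a reference for the same handling. The usual inspection for a steady radius of gyration across the merged frames covers any overlap at the leading edge, with no further purification needed.

The extra 10 Å, on a monomer roughly 80–90 Å long, can therefore be read as a more extended average shape. Since maximum dimension is a fitted estimate, report it with the radius of gyration and normalized Kratky plot for both duplicates.

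Next, measure more patients and donors to learn whether the extension is typical of the disease. Then relate it to bound fatty acids, bilirubin and oxidation state, and compare samples before and after defatting to see whether bound ligands are holding the protein open.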